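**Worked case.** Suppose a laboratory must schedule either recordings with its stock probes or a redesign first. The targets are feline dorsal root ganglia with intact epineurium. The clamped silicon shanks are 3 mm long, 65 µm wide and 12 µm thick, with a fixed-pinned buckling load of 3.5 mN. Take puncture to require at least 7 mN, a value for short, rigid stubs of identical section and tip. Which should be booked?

**Solution.** One might question whether the puncture force applies to so fine a probe, but it refers to the same section and tip.

The calculation also trusts a curved, mobile surface to restrain a column's end. If that end wanders, the column carries less than predicted. This is probably why shanks that pass on paper buckle against ganglia, and it may well happen here.

To mislead the laboratory, however, that error must turn a failure into an apparent pass. These probes fail even when granted a pinned tip, since 3.5 mN is only half the force required. Slipping can only lower their capacity, so the ordinary calculation settles the question.

There is no need to film trial insertions or establish the true end condition before deciding. Reject the stock probes in their present form, book the redesign, and schedule the recordings after it.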